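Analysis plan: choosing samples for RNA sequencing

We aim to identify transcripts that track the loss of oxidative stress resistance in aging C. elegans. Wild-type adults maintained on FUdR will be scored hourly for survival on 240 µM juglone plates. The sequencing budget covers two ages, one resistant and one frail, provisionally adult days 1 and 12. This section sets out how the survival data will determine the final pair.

Stress resistance can rise before declining: on acute juglone, day 3 adults may survive best and day 1 adults worse than day 12. Our provisional labels could therefore be backward.

We will assay days 1, 3, 5, 8 and 12 together, then sequence the observed peak and a later, weaker age. Paraquat and heat assays will show whether the ranking is specific to juglone. Greater juglone uptake on day 1 is untested, and early gains may reflect real defenses. Because laboratories report mixed trends, we will confirm ours before collecting RNA.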